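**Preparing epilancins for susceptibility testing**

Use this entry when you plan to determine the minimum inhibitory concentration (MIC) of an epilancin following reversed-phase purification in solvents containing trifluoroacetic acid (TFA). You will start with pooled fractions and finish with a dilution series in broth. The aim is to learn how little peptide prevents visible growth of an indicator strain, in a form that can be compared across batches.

Convert the peptide to its chloride salt first, allowing four to five days. Epilancin that is merely dried and redissolved gives much higher MICs, most likely because trifluoroacetate stays with it.

1. Add water to the fractions so that they freeze properly, and lyophilize them to remove solvent and free TFA.
2. Dissolve the residue in 2 mM HCl, starting with 3 mL per mg. This converts bound trifluoroacetate to volatile TFA. Much stronger acid can harm dehydroamino acids.
3. Freeze in liquid nitrogen and lyophilize overnight to draw off the released TFA.
4. **Perform steps 2 and 3 at least three times in total.** Three rounds work, whereas the minimum is not established.
5. Take up the solid in sterile water and only then measure its concentration, since the salt mass changes and transfers lose material.
6. Check by mass spectrometry that the peptide is intact. Any claim that trifluoroacetate is absent also needs fluorine NMR or ion chromatography.
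7. Dilute twofold from 20 to 0.01 µM to cover sensitive strains.

Give every batch and analog this same treatment, so that differences in preparation cannot pass for differences in structure.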